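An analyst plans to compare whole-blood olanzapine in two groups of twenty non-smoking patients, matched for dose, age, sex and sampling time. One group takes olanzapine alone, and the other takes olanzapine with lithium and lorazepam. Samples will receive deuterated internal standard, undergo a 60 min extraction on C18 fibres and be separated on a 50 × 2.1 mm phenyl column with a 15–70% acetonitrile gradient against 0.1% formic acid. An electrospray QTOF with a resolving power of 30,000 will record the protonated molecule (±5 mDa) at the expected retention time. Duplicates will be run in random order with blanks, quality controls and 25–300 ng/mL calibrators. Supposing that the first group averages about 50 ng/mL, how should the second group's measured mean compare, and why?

A difference between the groups could arise if the added drugs overlapped olanzapine's signal. Protonated olanzapine lies at m/z 313.148, where a resolving power of 30,000 gives a peak about 10 mDa wide. Lorazepam will be extracted, but its protonated molecule lies at 321.019 and its main fragments near 303 and 275. Its parent ion is almost 8 Da away, over a thousand times the 5 mDa tolerance, and it also misses trideuterated olanzapine at 316.167. Overlap from these drugs can be dismissed.

Competition during extraction or ionisation is another possibility. Lithium, at roughly 0.5–1 mM, exceeds olanzapine at 0.16 µM by several thousandfold, and olanzapine will elute early, where salts can cause suppression or adducts. However, hydrated lithium has essentially no affinity for C18, so only traces in adhering liquid should reach the extract. Lorazepam, at tens of ng/mL, supplies nanograms against a fibre capacity of roughly micrograms, and it elutes well after olanzapine. Deuterated olanzapine would share any remaining change in recovery or ionisation, preserving the area ratio.

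The co-medication could also alter the true concentration, but a 20% rise would require clearance to fall by about a sixth. Olanzapine is cleared mainly through CYP1A2 and UGT1A4. Lithium is excreted by the kidneys without metabolism, while lorazepam is conjugated mainly by UGT2B enzymes and circulates unbound at roughly tens of nanomolar, far too little for meaningful competition. Smoking, the major inducer of olanzapine clearance, is absent from both groups.

The second group's measured mean should therefore also be about 50 ng/mL, within the calibrated range, because neither drug materially changes olanzapine's concentration or its measurement. With between-patient variation of roughly 40%, a gap of 5–10 ng/mL in either direction would be unremarkable.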